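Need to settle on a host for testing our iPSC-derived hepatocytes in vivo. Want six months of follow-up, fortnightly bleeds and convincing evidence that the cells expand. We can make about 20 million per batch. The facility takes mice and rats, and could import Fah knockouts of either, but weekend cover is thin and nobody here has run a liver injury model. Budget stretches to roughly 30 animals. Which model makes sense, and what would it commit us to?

I'd use TK-NOG mice. Brief ganciclovir dosing injures the host liver on days you choose, giving human cells a growth advantage without months of drug cycling. At one million cells each, a batch covers about fifteen mice, allowing for losses.

You would be committing to the following:

- You'll need barrier housing, approval for liver injury and practice at intrasplenic injection.
- Use about six mice to establish the supplier's ganciclovir regimen, checking ALT about a week later. Males respond more reliably.
- Give sixteen your cells, across two batches, and eight primary human hepatocytes. iPSC-derived cells often expand poorly, so this control separates cell failure from model failure.
- Arrange daily checks around injury and surgery, including those first weekends.
- Take about 50 µL fortnightly for human albumin. Confirm expansion by comparing human cluster sizes and Ki67 in a few mice at one month and the rest at six, checking for tumours too.

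If TK-NOG is unavailable, cDNA-uPA/SCID mice need no induction but must be transplanted at two to four weeks old. Immunodeficient Fah mice offer adjustable selection, but only make sense with dependable weekend cover or an outsourced study. Rats need more cells and care, and your bleeds don't require their size.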